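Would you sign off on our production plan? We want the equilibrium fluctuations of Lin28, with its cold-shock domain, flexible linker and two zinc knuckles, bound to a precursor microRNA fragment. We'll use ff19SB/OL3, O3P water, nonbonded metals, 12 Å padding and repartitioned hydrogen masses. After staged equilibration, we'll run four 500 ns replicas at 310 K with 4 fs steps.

Many would query the 4 fs step, but that is routine with repartitioned hydrogen masses.

I am more concerned that several parts of this structure depend on a close tug-of-war between their neighbors and the solvent. Replace the solvent model while leaving the rest unchanged, and those parts may be drawn out of place. Fluctuations then record progressive damage instead of equilibrium.

For Lin28, the linker and chain ends could stray and the knuckles lose their zinc. You would report a protein that is too floppy and too loosely attached.

O3P combined with ff19SB/OL3 can do this within your run length, starting at long loops, termini and metal sites. The reason is probably unbalanced protein-water and protein-protein interactions, and whether gentler settings prevent it is unknown.

Please move production to fixed-charge water, and bond or restrain both zincs, which can escape even in OPC. Run your four replicas with ff19SB/OL3 in OPC and again with ff14SB/OL3 in SPC/E, each with matching ions. Plot protein RMSD apart from RNA RMSD, and look directly at the largest fluctuations. Keep watching interface and RNA tertiary contacts in any extension, since OPC can lose them over microseconds despite a sound first 500 ns.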